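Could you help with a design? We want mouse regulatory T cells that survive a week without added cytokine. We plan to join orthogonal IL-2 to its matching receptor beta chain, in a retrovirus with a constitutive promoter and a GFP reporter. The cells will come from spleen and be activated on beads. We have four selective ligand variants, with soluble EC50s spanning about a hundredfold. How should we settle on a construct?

Your EC50s describe a ligand arriving from outside, at a receptor already on the surface. In the fusion, the two are together from the moment they are made. That all but assures binding, but says nothing about how long the receptor remains available. Cells commonly internalize and destroy engaged receptors, so a tight binder may remove its own partner before it has done much work.

That explanation is untested, but in your system the ranking can indeed reverse. A weak orthogonal IL-2 can sustain signaling and survival while a potent one leaves cells looking starved. Build only your best soluble variant, and you might abandon a workable idea. The evidence covers just two variants, so it can't tell you which of your four will win.

Clone all four, including any that seem uselessly weak, and cross each with glycine-serine and CD25-derived linkers, since ligands differ in which they prefer. Lengths of 15–26 residues suit a modeled gap of about 41 Å. Withdraw cytokine, keeping starved and fed controls, and measure phospho-STAT5 at 15–18 hours after transduction and again around day three. Then divide the GFP-positive fraction on day five of withdrawal by that on day one. Take the construct that enriches most, provided that Bcl-2 staining and dye dilution agree, whatever its soluble EC50.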